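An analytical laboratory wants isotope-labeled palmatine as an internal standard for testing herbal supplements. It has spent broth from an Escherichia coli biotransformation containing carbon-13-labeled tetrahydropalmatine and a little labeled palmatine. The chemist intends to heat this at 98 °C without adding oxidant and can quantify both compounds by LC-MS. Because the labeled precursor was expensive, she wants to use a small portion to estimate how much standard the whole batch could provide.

Begin with conservation of the labeled material. Let S0 and P0 be the initial molar concentrations of substrate and product, and S and P their later values. With intermediates I and irreversible loss L, the balance is S0 + P0 = S + P + I + L.

Rearranging gives (P − P0)/S0 = (1 − S/S0) − (I + L)/S0. Net yield thus trails consumption by whatever is unfinished or destroyed. Since substrate disappears at the first step of a four-electron oxidation, I can remain large when S is nearly zero. Only when P stops increasing should the deficit be assigned to L.

It follows that the chemist should heat replicate capped portions with uniform air headspace, sample at 0, 4, 12, 24, 36 and 48 hours, and continue until widely separated readings agree within error. Plateau P multiplied by batch volume estimates the amount available under those same heating conditions.

In yeast broth, 36 hours can produce about fourfold more than four hours, and net yields span roughly a third to 80%. Evidence is limited and may not extend to bacterial broth, so her own curve must decide.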